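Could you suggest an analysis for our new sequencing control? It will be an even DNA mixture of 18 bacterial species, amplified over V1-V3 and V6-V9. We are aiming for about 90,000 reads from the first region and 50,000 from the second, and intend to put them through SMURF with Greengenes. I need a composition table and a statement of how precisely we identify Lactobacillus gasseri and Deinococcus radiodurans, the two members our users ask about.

Budget for three reconstructions, which will need no additional sequencing. Combining two regions lowers average ambiguity in a mock like yours, but expect about two species in five to come out more ambiguous than in their better region alone. The combined output will not reveal whether your two are among them.

First, run both regions jointly. Then run V1-V3 and V6-V9 individually, with the same reads, Greengenes release and filtering settings.

For every output, merge the groups belonging to each species, remove species below 0.1% in total, and renormalize. For each of your targets, take the candidate sequences across all its groups and express their weights as fractions p of that species' total. Its ambiguity is exp(−Σ p ln p), with lower values meaning finer resolution.

Build the composition table from the joint run, and give L. gasseri and D. radiodurans three ambiguity values apiece. Accept each joint candidate list that ties or beats the better region. For a target that loses, send users both lists until Sanger sequencing of that member settles its identity.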